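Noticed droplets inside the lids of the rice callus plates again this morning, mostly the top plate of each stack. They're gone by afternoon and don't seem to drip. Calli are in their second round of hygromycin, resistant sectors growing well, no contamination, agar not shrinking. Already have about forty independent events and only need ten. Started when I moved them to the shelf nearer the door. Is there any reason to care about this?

No, this is ordinary condensation, and the cultures are doing well. The shelf near the door probably gets cooler overnight or catches a draught. The top lid in each stack is the most exposed, so water collects there and evaporates again as it warms up.

With no dripping, contamination or shrinking agar, there's nothing I need to fix. If the droplets get annoying, I can put an empty plate on top of each stack or move them back. It would only matter if water began pooling on the medium or around the rim, so I'll just keep wet plates level when handling them.

Forty events is plenty. My time is better spent moving the best twenty or so to regeneration when this round ends, which leaves room for losses on the way to ten.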